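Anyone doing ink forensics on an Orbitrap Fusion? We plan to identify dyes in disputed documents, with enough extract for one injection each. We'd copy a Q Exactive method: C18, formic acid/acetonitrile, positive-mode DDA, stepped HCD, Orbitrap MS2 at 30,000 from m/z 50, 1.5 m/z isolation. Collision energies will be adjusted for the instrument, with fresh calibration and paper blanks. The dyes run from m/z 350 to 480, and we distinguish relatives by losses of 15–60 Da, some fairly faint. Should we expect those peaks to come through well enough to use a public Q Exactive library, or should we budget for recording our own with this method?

Losses of 15–60 Da put your deciding fragments at roughly m/z 290–465, so what matters is how well the top of each spectrum survives.

If you got a convincing library match, could it still be the wrong dye? Relatives can share most of their strong fragments, so a good score can survive the absence of the faint peak that separates them. Paper blanks address background, chromatography and narrow isolation limit interference, and calibration secures the masses, but none tells you that a fragment has gone missing.

If those peaks were absent, you might suspect a different dye, too little extract or the wrong collision energy, which you are already adjusting. But the copied scan range could also do it. The first mass influences the RF settings used to trap and transfer ions, and settings low enough to keep m/z 50 confine heavier ions less well. Your diagnostic fragments sit at about six to nine times that mass. The Fusion handles ions through a different path from the Q Exactive, so an acceptable range on one need not give the same transmission on the other. Results on this effect differ between labs, and I cannot say how large any loss would be on your instrument, but it is a real risk for faint peaks, and you have no second injection.

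Recording your own library with the same method would not cure that. Standards and samples would agree nicely while both lacked the peaks you need.

Before using any evidence, run a few dye standards spanning your range, including a close pair such as rhodamines B and 6G, at realistic extract concentrations. Compare MS2 starting at m/z 50 with MS2 starting near 120, keeping everything else fixed, and judge the diagnostic peaks themselves against the public spectra. If the higher start strengthens them, adopt it and match over the shared range. If they come through equally well, keep 50. Plan on using the public library, and pay for your own only if the better setting still gives spectra too different to identify those standards correctly.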